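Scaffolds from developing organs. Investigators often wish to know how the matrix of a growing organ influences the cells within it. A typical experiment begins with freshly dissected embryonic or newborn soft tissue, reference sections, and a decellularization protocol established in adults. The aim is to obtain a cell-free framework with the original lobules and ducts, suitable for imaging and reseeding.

Simply softening the adult protocol is unreliable. Young matrix may retain collagen and laminin yet collapse, probably because it cannot stand unsupported. It should be stabilized before meeting any solvent, detergent or hypotonic solution.

Agitate at every stage, rinsing in ultrapure water after the first four. Paired times refer to newborn and embryonic day 14 tissue, respectively.

1. Crosslink the intact tissue for 5 minutes at room temperature with freshly made 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7.
2. Extract in acetone for 120 or 30 minutes, renewing it once.
3. Clear in 10 mM NaOH for roughly 20 or 8 minutes.
4. Apply about 500 U of DNase I at 37°C for 120 or 30 minutes.
5. Wash for three days in PBS containing penicillin and streptomycin, then soak for 4 hours in medium.

This preserves lobules and basement membranes and permits reseeding, although most sulfated glycosaminoglycans are lost. The method rests on qualitative imaging of mouse pancreas. For other organs, verify shape and cell removal against native and EDC-free controls.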